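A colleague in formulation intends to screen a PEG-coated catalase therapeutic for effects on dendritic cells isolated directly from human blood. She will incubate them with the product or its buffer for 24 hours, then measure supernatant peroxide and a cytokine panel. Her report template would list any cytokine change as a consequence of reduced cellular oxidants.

Supernatant peroxide cannot support that wording. Week-long exposure to 1000 U/mL ordinary catalase lowers it by about a third in LPS-matured monocyte-derived dendritic cultures, yet boosts the intracellular oxidant signal approximately 60%. Her product, cells and brief exposure may behave differently, so she should compare CellROX staining in those same wells against donor-matched buffer controls.

A rise would justify testing whether MitoQ or diphenyleneiodonium lowers the signal and counters the cytokine changes in viable cells. She should add the stain now and defer the inhibitors until she has that answer.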